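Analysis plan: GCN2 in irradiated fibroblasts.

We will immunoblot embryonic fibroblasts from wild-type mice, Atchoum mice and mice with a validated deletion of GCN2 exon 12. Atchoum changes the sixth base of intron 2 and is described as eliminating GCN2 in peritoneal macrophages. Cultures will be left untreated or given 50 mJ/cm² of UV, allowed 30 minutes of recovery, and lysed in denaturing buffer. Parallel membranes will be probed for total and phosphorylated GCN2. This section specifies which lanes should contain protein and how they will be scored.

Bands can arise in an intronic mutant because a weakened donor still permits some normal splicing or in-frame skipping. The macrophage description therefore cannot justify predicting blank fibroblast lanes. We expect total GCN2 in wild-type and Atchoum cells, with and without UV, and none in the deletion. An Atchoum band matching wild type and absent from the deletion will be scored as residual protein, expressed as its loading-normalized signal divided by the wild type's. Existing evidence is unquantified, so we assume neither a particular amount nor normal function. Only the deletion will define absence.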